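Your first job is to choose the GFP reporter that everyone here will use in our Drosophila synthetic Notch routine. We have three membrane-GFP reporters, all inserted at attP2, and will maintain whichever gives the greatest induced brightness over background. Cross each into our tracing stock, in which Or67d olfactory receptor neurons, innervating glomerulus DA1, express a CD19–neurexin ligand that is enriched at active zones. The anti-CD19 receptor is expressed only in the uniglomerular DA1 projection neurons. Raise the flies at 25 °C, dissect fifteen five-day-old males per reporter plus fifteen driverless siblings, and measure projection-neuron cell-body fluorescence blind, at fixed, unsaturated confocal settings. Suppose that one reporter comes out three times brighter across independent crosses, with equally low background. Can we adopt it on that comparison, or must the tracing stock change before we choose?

Cell-body fluorescence tells us how much GFP has accumulated, which depends both on how much transcription factor the receptor releases and on how well the reporter turns that into light. We want to compare the second, so we need to see whether anything else could favour one line.

Insertion position could, but all three sit at attP2. Age, sex, temperature and imaging are matched, scoring is blind, and the detector is unsaturated. A leaky reporter would look bright without any induction, but the driverless siblings show equally low background. Could we be collecting light from the wrong cells? The receptor is confined to DA1 projection neurons, and their cell bodies lie outside the glomerular neuropil, where we can measure them cleanly. One GFP might be more stable or linger more in the soma, but accumulating visible signal there is part of the performance we chose to score.

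The tracing stock deserves a closer look. A ligand concentrated at active zones would be a poor choice if our receiving cells were upstream, or merely nearby. Here the Or67d neurons are presynaptic to the DA1 projection neurons, so the ligand is presented where we need it. Some activation might come from contact outside synapses, or from cleavage without ligand, and that would matter if we were claiming a new connection. For this comparison, however, every reporter receives the same input from the same stock, and a known connection is the appropriate test. Weak input could have hidden differences near background, and overwhelming input could have compressed them, yet we have a reproducible threefold separation. Changing the ligand or receptor would alter that shared input without giving us a reason to expect a different winner.

We can adopt the brighter reporter and leave the tracing stock as it is. I am confident in that choice for the routine and the criterion we have set.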